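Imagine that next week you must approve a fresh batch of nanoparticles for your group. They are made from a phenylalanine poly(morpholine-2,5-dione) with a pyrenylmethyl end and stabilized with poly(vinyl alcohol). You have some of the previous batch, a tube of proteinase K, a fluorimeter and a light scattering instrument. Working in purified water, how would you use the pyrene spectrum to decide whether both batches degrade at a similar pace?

Many of you would wait for the third-to-first band ratio to drop, and you might reject a good batch. Here it starts around 0.6, already like water, and goes up by 0.06 to 0.08 or so. With the enzyme it tops out and comes partway down again.

So first give each batch a day at 37 °C with and without 2 mM sodium hydroxide, in triplicate, measuring the ratio and scattering before and after. Then digest replicates of both side by side at 37 °C, with about 6.5 µg/mL particles and 167 µg/mL enzyme. Excite at 339 nm, divide 387 by 376, and time the top of each curve. Please do not write "fully degraded" there, because about a third of the count rate is left.

Can you count on this? For relative rate, yes, as long as the controls behave, but matching times cannot prove equal extents of breakdown. If only treated samples rise and lose counts, pass the batch on rate when the peak times agree within replicate scatter. If the controls fail, let light scattering decide.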